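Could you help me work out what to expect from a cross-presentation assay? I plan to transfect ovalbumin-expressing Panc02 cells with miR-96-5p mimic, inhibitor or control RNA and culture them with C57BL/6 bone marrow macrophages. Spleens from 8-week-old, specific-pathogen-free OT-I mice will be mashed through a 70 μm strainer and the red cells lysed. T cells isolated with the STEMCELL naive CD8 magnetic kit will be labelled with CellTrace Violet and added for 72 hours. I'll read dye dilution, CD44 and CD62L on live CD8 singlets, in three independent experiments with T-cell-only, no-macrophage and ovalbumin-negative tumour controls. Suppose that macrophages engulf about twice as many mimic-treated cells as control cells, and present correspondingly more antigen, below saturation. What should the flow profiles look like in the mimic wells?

Let's follow the T cells from spleen to well and ask whether anything could make them look primed beforehand. OT-I spleens contain some CD44-high memory-like cells, along with antigen-presenting cells. However, we are using young, pathogen-free mice, and the naive kit depletes both populations by negative selection without engaging the T-cell receptor. Straining, brief red-cell lysis and CellTrace labelling can cost some viability, but they don't drive division. We would need substantial contamination to imitate priming, and the same preparation goes into every well. The T-cell-only and ovalbumin-negative controls would also reveal that background.

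Next we ask what else the tumour cells do. Panc02 is C57BL/6-derived, so it can display SIINFEKL directly on H-2Kb. To hide our difference, that route would have to recruit most of the responding cells. Panc02 offers little costimulation to naive cells, although sensitive OT-I cells may still respond somewhat. Our no-macrophage wells, read for the matching transfection, show how much the tumour cells achieve alone.

Finally, transfection reagent and RNA can stimulate the macrophages that swallow them. Control RNA brings the same chemistry, and we would need marked toxicity or suppression to cancel the extra presentation we are supposing. Nothing here suggests that.

Since we are below saturation, the mimic wells should show a smaller undivided, CellTrace-bright peak and more cells in the successively halved peaks than control-RNA wells, plausibly spanning roughly two to five divisions at 72 hours. The dividing cells should be CD44-high, with a larger CD44-high, CD62L-low fraction and fewer naive CD44-low, CD62L-high cells. Some divided cells will retain or regain CD62L, which is normal at this stage. T-cell-only and ovalbumin-negative wells should remain largely undivided. We expect clearly more priming, though twice the antigen needn't give exactly twice the response.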